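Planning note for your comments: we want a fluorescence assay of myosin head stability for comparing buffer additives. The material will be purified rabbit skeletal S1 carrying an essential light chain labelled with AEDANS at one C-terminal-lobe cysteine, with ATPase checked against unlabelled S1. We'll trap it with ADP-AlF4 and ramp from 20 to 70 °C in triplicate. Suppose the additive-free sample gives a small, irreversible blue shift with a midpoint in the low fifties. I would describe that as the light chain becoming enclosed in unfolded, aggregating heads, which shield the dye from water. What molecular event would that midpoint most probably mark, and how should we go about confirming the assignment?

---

A blue shift says that AEDANS has entered a less polar or less mobile environment, but it doesn't say which protein provides that environment. A midpoint in the low fifties is plausible for a transition in nucleotide-trapped S1, and irreversibility fits aggregation. The ATPase check makes serious labelling damage unlikely, although it says nothing about where the dye ends up after heating.

The light chain is held noncovalently on a heavy chain helix. When that binding site fails, it could be carried into the aggregate or released. Myosin light chains can dissociate on heating and remain soluble while the heavy chains precipitate, so release is a strong candidate. A freed light chain could also give a blue shift, because its C-terminal lobe has hydrophobic surfaces that previously gripped the helix and could now pack around the dye. The change would still be irreversible, since the aggregated heavy chain cannot take it back. Moreover, large aggregates may settle out of the beam, weighting the spectrum towards whatever stays soluble.

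I therefore think the midpoint more probably marks light chain dissociation as the regulatory domain denatures than burial inside aggregates. I am moderately confident of that. It may be coupled to motor domain unfolding, but an additive could shift it by changing light chain binding alone, so I would report it as an apparent transition of the light chain binding region.

To confirm it, heat aliquots to temperatures across the transition at your usual ramp rate, cool and ultracentrifuge them, then compare supernatant and pellet on a gel by fluorescence and protein stain. Release predicts that labelled light chain stays soluble as heavy chain pellets, whereas enclosure predicts that they pellet together. Alongside, run free labelled light chain through the same ramp and buffer. If its spectrum matches that of heated S1 and the label stays soluble, assign the midpoint to release.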